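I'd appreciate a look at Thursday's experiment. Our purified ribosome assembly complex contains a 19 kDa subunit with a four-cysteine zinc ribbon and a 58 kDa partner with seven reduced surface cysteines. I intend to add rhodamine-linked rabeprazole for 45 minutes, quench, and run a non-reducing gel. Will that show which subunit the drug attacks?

Those seven surface cysteines could steal your label. Rabeprazole attaches by a disulfide, so exchange could light up the partner long before you quench.

Pretreat with fresh 20 mM N-ethylmaleimide (NEM) for 10 minutes at room temperature, without reductants or chelators. Keeping it present, add probe to 1 µM for just 2.5 minutes, then add non-reducing sample buffer. Exposed thiols get capped, while the zinc ribbon largely survives and still reacts.

How much this helps across complexes is unknown, so test 0, 1, 10 and 50 mM NEM and use the least that gives clean labelling.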